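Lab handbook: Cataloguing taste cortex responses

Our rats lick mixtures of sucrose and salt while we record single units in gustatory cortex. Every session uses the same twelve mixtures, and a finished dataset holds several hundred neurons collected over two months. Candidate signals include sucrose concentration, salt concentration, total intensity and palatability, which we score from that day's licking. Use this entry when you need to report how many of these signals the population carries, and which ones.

These datasets accumulate across days, so palatability drifts, and it also correlates with sucrose. Distinct response groups can therefore blur together.

1. Pool sessions with similar preferences, to limit blurring.
2. Centre and unit-normalise mixture-averaged responses and candidates, so only tuning shape matters. Add mirrored responses, since tuning can have either sign.
3. Run spherical k-means across cluster counts (partition U). Check that clustering exceeds category-free simulations, because matching presupposes categories.
4. For each candidate subset, assign responses to the nearest signed variable by cosine (partition V).
5. Score agreement with adjusted mutual information: AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]). MI is mutual information, E[MI] its chance expectation and H entropy.
6. Decide the count separately, adding regression variables while each explains at least another 5% of responses. Merged clusters and the chance penalty tend to make the AMI peak undercount.
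7. Report the best subset at every size, highlighting the regression count.

The size of any shortfall in taste cortex is uncertain, so check recovery of simulated signals with our correlations, noise and drift.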